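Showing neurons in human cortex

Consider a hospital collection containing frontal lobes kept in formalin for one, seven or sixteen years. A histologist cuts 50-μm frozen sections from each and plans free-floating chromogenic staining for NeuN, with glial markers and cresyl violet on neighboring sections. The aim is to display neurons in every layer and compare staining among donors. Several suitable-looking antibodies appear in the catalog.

Select the antibody by its record in comparably fixed tissue, because two monoclonals against NeuN can behave very differently. Abcam's rabbit ab177487 suits one-year material but may reveal almost nothing from five years onward. Its mouse ab104224, used at 1:5,000 following heated citrate retrieval, can label neurons after twenty.

Intensity comparisons additionally require matched fixation times or a separate adjustment for each stain. Prolonged storage tends to weaken NeuN, Iba1 and Nissl staining but can intensify GFAP. Published experience is limited and inconsistent, so verify performance at both ends of the collection's range.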